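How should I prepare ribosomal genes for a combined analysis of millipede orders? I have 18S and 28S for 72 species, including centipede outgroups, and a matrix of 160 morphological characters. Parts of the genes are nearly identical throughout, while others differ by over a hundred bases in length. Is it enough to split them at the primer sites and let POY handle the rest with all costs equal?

First pin down every position whose homology is clear from secondary structure. Align to arthropod templates, confirm stems through compensatory changes, and import the dependable regions with the prealigned option, using equal costs and treating gaps as a fifth state. Expect this to cover most sites.

Splitting at primers leaves all those bases movable. Since POY optimizes alignment and topology at once, it can move them to fit your morphology and erase real conflict. Equal costs do not stop this.

Give POY only the ambiguous regions to align, as individual fragments, keeping each variable stem tip with its loop. Put non-homologous helices in different fragments, code helix presence as one character, and leave out bases in novel helices with no equivalent elsewhere. Then search with morphology at weight one and calculate Bremer support.

The case for this rests on little data and shows only stability, and any structural misalignment is locked in. Compare trees from the pinned sites, all molecules, and morphology separately. Be wary if combining them removes a strong molecular clade while changing the implied alignment.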